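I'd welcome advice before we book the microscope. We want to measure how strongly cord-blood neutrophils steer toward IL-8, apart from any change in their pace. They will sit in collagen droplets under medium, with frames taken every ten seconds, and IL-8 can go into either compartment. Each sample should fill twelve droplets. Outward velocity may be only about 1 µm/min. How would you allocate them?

The decision that matters is what counts as no response. A heavily handled control may already have moved partway toward the test result, and the difference between them then misses whatever they share. Malaria researchers meet this when withdrawing a drug switches off a transport protein. Engineered parasites kept on the drug can already transport poorly, perhaps through incomplete expression, so the protein looks unimportant.

For you, that control would be equal IL-8 in gel and medium. It is not guaranteed to be gradient-free. Neutrophils can drift slightly outward in it, possibly because collagen adsorbs some attractant, though the evidence is sparse. If that drift were 0.5 µm/min, subtracting it would halve your answer and make these cells seem poor navigators.

Give three droplets each to IL-8 outside only, inside only, in both places and in neither. Calculate chemotaxis as the outward velocity with IL-8 outside minus that with none, after checking that the latter is near zero. Inside-only droplets should give inward movement, though not necessarily of equal size. Keep the equal droplets for pace, comparing their speed with the IL-8-free ones, and list their drift separately without subtracting it.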